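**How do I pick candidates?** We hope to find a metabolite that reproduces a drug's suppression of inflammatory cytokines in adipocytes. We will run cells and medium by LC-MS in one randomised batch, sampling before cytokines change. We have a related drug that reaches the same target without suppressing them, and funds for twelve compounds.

**Best answer.** Instrument drift is the common fear, but randomising keeps it from tracking treatment. Think instead about reading activity from a standing level, which reflects losses as much as gains. Mice with sluggish macrophages can have normal numbers at an inflamed site, possibly because fewer leave as well as fewer arrive.

Your adipocytes gain metabolites by synthesis and uptake, and lose them by consumption and export. If the drug hastens a signal's release, shopping only among increases could exclude it.

A metabolite that goes down can still work when added, possibly because it was being exported. Include vehicle and the related drug, and rank by how exclusively each change belongs to the active drug, regardless of sign or size. Check every candidate in the raw medium signal with no intensity cutoff, and move up any that rise. Test the top twelve at several doses, measuring cytokines and viability.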